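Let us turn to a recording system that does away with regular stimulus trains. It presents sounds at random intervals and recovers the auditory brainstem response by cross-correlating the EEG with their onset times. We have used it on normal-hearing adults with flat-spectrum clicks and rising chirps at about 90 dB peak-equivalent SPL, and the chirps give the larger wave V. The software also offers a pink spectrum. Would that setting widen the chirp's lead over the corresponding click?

Loud low frequencies excite the base of the cochlea as well as the apex, however you extract the response. A click delivers that spillover together with the base's own frequencies. A chirp staggers the two, which is probably why it shrinks basal contributions even as it aligns them.

You might expect pink to help, since low frequencies have the most delay to correct. But the percentage gain at the apex stays about the same, while the loss at the extreme base grows from a few percent to roughly a third. So expect less chirp benefit with pink, even for wave V, and little or none for wave I.

Those sizes rest on thin evidence, so check them. Record energy- and spectrum-matched clicks and chirps in quiet and in matching noise highpassed at 8, 4, 2, 1 and 0.5 kHz. Subtract successive responses to isolate bands, align click and chirp within each, and integrate absolute amplitude around each wave. Then compute 100 × (chirp − click)/click. Realignment alone cannot make that number negative.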